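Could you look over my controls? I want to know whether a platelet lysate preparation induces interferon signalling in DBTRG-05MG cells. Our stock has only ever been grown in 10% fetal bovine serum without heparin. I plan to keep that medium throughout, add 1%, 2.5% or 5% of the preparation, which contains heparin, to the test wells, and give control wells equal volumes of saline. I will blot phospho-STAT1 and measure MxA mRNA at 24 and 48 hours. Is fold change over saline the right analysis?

A hasty verdict would reject your controls just because platelet lysate and DBTRG-05MG appear in the same protocol. The trouble arises when lysate and heparin are in the growth medium of this line. STAT1, STAT2 and IRF3 phosphorylation then rises in the vehicle wells too, and they stop representing resting cells.

Your saline wells never meet either ingredient, and neither has your stock. They are already the serum-grown reference you need, and any activation by the preparation is the result you are trying to measure.

Seed all wells from one flask, with triplicates for each dose and time, and match the added volumes so that the serum is diluted equally. Include a few interferon-treated wells to confirm that the cells respond. Normalise phospho-STAT1 to a loading control and MxA to a stable reference gene, then divide each treated value by the saline mean from the same time point. Describe any rise as an effect of the whole preparation, including its heparin.

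Go ahead with your present stock and use fold change over saline.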